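Dear Colleague,

Anyone glancing at a PET scan of metal-labelled cells might decide that they had flocked to the skeleton. Much of that signal can be radioactive metal that escaped from dying cells and was captured by bone. A tissue with an appetite for loose label can look colonised when it isn't, which brings me to your first project.

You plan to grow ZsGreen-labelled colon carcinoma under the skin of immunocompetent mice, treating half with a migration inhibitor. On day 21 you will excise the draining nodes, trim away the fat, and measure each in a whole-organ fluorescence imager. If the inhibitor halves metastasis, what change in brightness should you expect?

Your instrument also sums label without asking what holds it, so anything shed and retained adds a floor to the reading. Read ZsGreen for the metal and the node for bone. I would expect brightness to fall by less than half, perhaps so little that you would abandon a useful drug.

That is a suspicion for your reporter. For tdTomato from mammary tumours, it is established that follicular dendritic cells stockpile the protein irrespective of metastasis, and that selecting CD45-negative cells fails to remove them. PET users can flush loose metal out with a drug, whereas you must separate the signals by microscopy.

Take nodes at matched primary tumour sizes, section at least three levels, and stain for CD21/35 and IgD. Green signal tracing the follicular networks would confirm my suspicion. Exclude it, and compare only intact, nucleated cells filled with ZsGreen.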